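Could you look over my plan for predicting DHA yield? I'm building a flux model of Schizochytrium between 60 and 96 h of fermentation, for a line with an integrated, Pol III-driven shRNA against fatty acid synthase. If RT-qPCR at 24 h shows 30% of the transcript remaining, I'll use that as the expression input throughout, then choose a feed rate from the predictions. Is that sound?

Most people would carry that 30% forward, but shRNA knockdown in Schizochytrium can diminish with culture age, so your model could assume repression that the producing cells no longer have. Measure the transcript at 24, 60 and 96 h in three independent transformants, using age-matched controls without shRNA and a reference gene that is stable throughout. Keep 30% if it holds, and otherwise enter the late values. Meanwhile, model a range of losses, including none, since there is no established correction. Set the feed rate once the late readings are in.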